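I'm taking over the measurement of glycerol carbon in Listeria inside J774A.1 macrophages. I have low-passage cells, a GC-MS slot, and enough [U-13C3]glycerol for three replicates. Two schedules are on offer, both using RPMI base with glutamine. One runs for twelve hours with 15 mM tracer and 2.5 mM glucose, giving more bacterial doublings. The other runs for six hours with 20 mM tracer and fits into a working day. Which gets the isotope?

More doublings ought to mean more labelled protein, provided that the label gets there. But I can't feed these bacteria directly. I can only feed their host, and the longer schedule puts two foods in front of it. I'm tempted to treat that as simple dilution, with the more plentiful food dominating. Yet if one nutrient controls the admission of the other, a small amount can do far more than its share of the carbon suggests.

So a sixfold molar excess of glycerol over glucose guarantees nothing. The macrophages could live comfortably on the sugar while the bacteria multiplied on unlabelled carbon. I'd spend all my tracer on three consistent false negatives.

That is the known trouble with this mixture in J774A.1: the cells stay healthy, but 2.5 mM glucose leaves neither host nor bacterial amino acids labelled. It probably interferes with glycerol uptake, although the mechanism is unproven.

I'll use the six-hour schedule. The cells will grow with glucose until the moment of infection, when I'll wash them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Every later medium change stays glucose-free. Because withdrawal is hard on them, I'll harvest on time, and check viability and bacterial counts against a glucose-fed flask before analysing host and bacterial protein separately.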